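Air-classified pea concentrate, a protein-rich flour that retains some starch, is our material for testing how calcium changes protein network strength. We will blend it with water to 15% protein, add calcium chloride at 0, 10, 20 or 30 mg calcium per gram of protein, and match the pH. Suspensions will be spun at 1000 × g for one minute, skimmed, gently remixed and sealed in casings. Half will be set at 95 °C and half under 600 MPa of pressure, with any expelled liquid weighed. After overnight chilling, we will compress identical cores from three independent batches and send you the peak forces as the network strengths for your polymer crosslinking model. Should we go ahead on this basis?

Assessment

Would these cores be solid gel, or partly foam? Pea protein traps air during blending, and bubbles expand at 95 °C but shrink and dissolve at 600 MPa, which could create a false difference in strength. The spin should clear them if the suspension flows, but will it flow at every dose? Calcium goes in first, and it can link protein particles into a weak gel that resists the rise of small bubbles. The calcium samples could then keep more air than the control, and heating would enlarge it into voids that start cracks. I would read the lower peak as fewer crosslinks, consistently in all three batches.

Whether such a gel withstands 1000 × g is beyond what I can calculate here. A small amount of experimental evidence indicates that a brief spin does leave air behind, and that heated gels can soften with calcium while their modulus barely changes. Voids are the likely cause, though coarse aggregation may contribute.

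Please do not send peak forces alone as network strengths. Make the gels, but also measure their small-strain storage modulus and photograph cut sections from every treatment. If hardness falls while modulus holds and voids grow, I would suspect defects. I am fairly confident that modulus is the safer model input.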